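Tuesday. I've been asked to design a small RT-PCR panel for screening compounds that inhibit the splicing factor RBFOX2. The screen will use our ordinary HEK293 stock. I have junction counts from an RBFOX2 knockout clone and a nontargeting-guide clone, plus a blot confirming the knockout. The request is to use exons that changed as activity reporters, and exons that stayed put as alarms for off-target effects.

The alarms worry me. If selection left the control short of RBFOX2, real targets needing more protein would look unchanged. They would then move in our stock cells, and we would reject good inhibitors as nonspecific. A band can't settle this, and I don't know how common such clones are.

Before ordering primers, I'll blot the control against a dilution series of stock lysate, correcting for loading. If it falls well short, I'll reselect exons using clones with stock-level RBFOX2, measuring the stock too. For now, every unchanged exon stays unclassified.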